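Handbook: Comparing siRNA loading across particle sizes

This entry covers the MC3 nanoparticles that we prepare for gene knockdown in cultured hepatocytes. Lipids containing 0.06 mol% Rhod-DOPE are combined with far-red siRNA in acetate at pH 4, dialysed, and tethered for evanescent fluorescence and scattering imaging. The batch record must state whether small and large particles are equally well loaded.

1. Expect rhodamine to measure volume. The anionic dye probably follows RNA into the core while MC3 is cationic. Treating it as area would make evenly loaded large particles seem depleted.
2. Size independently, to avoid circular reasoning. Fit silica-calibrated scattering in 0–30% iodixanol for radius and refractive index with a Rayleigh–Gans–Debye model. Keep good fits where scattering still grows with radius.
3. Correct all channels for field decay, since large particles appear dim. Divide fluorescence by the particle mean of exp(−z/d), for height z and intensity decay length d.
4. Set empty particles aside, because they distort loading fits.
5. Fit each fluorescence channel against radius on logarithmic axes. Slopes of 2 and 3 indicate area and volume respectively.
6. Report the siRNA/rhodamine change as (r₂/r₁)^(a−b), using cargo slope a and dye slope b. Even loading should leave it near 1.
7. Include a labelled PEG-lipid batch as an area control. The expectation comes from scaling in MC3 mRNA particles, so it needs verifying with siRNA.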